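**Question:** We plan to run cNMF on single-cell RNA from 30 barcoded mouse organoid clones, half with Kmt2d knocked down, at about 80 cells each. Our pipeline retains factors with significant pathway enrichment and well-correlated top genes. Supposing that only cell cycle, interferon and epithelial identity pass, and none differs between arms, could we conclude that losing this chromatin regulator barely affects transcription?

**Best answer:** Your pipeline decides what a real factor looks like before comparing the arms. Whenever a gate demands something that one class of true signal lacks, that class disappears while the output still looks healthy. In metabolite mass spectrometry, a default intensity cutoff can keep the main ions but delete the faint companions needed to work out each compound's mass.

Your surviving programs resemble those main ions. If knockdown lets each cell switch on a different handful of genes, the resulting factor could fail both requirements, and you would report no effect after deleting the effect. The evidence comes from ARID1A in pancreatic cancer lines, so for organoids this needs checking.

An unenriched, weakly coexpressed factor can measure variability, with no state common to its cells. Retrieve the rejects and see whether any rises with knockdown. Calculate pairwise similarity among its top 5% of cells, and correlate clone usage with median distance to the clone centroid. Compare both with factors refitted on 30 gene-wise shuffles. Unusually low similarity and high correlation, surviving depth matching, would favor variability. Then seek support from ATAC peak entropy, and allow a replicate to show the same behavior through different genes.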